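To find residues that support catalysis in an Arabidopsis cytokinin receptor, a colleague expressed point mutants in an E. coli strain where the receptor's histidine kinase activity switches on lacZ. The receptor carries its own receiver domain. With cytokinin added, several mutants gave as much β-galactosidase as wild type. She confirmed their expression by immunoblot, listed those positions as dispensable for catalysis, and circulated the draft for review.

Reading full reporter output as full enzyme activity is customary, but it overlooks any mutant whose remaining activity still saturates the pathway. Such a mutant may have lost most of its catalytic rate. Neither the immunoblot nor additional β-galactosidase replicates would reveal this.

The dispensable list therefore needs a direct autophosphorylation assay. She should purify those variants, the reference receptor, and a control with alanine at the phosphoaccepting histidine. Every construct should also have alanine at the receiver's accepting aspartate, so that phosphate cannot move onward.

She should then incubate equal amounts with cytokinin and [γ-32P]ATP, sample within the reference's linear range, and quantify gels by autoradiography and Coomassie staining, in at least three repeats. Relative activity is the variant's slope of background-subtracted label per protein over time, divided by the reference slope.

Variants confidently below a cutoff set outside reference variation, perhaps one half, become "important, masked in vivo," after a check for aggregation. If this membrane protein resists purification, the draft can claim only that the mutants suffice for reporter control.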